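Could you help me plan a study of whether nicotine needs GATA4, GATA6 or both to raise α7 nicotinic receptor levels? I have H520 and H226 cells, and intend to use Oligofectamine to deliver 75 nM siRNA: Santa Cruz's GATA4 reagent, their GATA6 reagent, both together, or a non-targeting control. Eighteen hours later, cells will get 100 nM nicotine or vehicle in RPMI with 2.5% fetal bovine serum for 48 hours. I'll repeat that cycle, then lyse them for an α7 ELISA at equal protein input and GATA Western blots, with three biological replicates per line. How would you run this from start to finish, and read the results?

Let's start with what could fool us. At 75 nM, siRNAs can repress partly matching transcripts, which a non-targeting control won't reveal. To mislead us, though, they must substantially blunt nicotine's induction relative to their own vehicle control. That is less likely than a baseline shift, so we can proceed and confirm any hit with an independent sequence or rescue. The related GATAs could also affect each other's levels, so we blot both in every arm.

We seed eight conditions per line at roughly 30% confluence, allowing for 132 hours of culture. We transfect serum-free for four hours, then restore serum. Total siRNA stays at 75 nM: 37.5 nM of each for the double, with singles topped up with control. At 18 hours we add nicotine or vehicle for 48 hours, repeat the cycle, check viability and lyse in ELISA-compatible detergent.

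The design should answer the question, provided control cells show induction and knockdown reaches roughly 70% or better. We compare nicotine:vehicle ratios across siRNAs within each line. If only one single knockdown removes induction, that factor is required. If either does, both are needed. If only the double does, they are redundant. Partial losses that deepen together suggest shared contributions, while intact induction suggests neither is limiting.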